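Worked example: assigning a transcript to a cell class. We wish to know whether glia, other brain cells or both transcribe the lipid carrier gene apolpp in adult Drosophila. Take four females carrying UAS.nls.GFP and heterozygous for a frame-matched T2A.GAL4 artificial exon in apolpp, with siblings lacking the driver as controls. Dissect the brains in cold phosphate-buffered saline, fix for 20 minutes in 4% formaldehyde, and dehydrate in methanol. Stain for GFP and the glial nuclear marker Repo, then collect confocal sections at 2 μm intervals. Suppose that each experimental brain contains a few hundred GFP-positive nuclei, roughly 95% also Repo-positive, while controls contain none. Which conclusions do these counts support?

The counts support the conclusion that glia transcribe apolpp in the adult female brain and make up the great majority of the cells detectably doing so.

The artificial exon makes GAL4 from the gene's own transcript, so nuclear GFP reports apolpp expression, while Repo identifies the nucleus as glial. A cassette that failed to make working GAL4 would leave expressing cells dark, but then the experimental brains would look like the controls. Hundreds of labelled nuclei in every brain, against none without the driver, show that the cassette works and that reporter leak does not explain the signal.

The remaining 5%, roughly 10–20 nuclei per brain, could be non-glial cells or glia with weak Repo staining. Calling them neurons would take a marker such as Elav. Since the brain contains thousands of glia, a few hundred labelled nuclei also represent only part of that population. We therefore assign the detected apolpp expression predominantly to a subset of glia.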